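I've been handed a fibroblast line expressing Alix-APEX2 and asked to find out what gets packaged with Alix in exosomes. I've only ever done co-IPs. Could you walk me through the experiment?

I'd pellet the vesicles, label them, then pull down with streptavidin. Labelling on the dish can leave vesicles blank even when cells label well, possibly because they are so dilute. APEX2 biotinylates nearby proteins, so unlike in a co-IP, complexes needn't survive lysis.

First confirm by blot that the fusion reaches vesicles. Collect roughly 100 to 200 mL of vesicle-depleted medium conditioned for 48 hours, clear at 300 and 2,000 g, concentrate about tenfold, and pellet by polymer precipitation. For a cleaner prep, purify by size exclusion before pelleting.

Incubate the undisturbed pellet with 500 µM biotin-phenol for 30 minutes, add fresh 1 mM peroxide for one minute, and quench with 10 mM ascorbate, 5 mM Trolox and 10 mM azide. Remove free probe, which competes for beads, lyse in RIPA with quenchers, capture, and wash with salt, carbonate and urea.

Once a vesicle blot shows a peroxide-dependent smear, send triplicates for mass spectrometry with no-peroxide and parental controls. Validate hits by protease protection.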